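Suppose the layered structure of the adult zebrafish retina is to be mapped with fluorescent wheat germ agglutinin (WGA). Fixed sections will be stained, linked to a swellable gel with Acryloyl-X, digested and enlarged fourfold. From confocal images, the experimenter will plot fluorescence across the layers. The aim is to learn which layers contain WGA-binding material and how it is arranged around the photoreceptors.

A faint expanded layer could be wrongly scored as having little WGA-binding material. Expansion alone dilutes the label 64-fold, and in fixed mouse brain standard anchoring also retains WGA signal poorly, however strong the original stain. There, anchoring through streptavidin improves brightness. Results are not uniform across laboratories, and neither effect is established in fish retina, so test both.

Start from the amounts used for 100 µm brain sections. Permeabilize gently and incubate in 16.7 µg/mL biotinylated WGA for 20 hours at room temperature. Wash, give 20 µg/mL streptavidin acrylamide for the same time at the same temperature, and wash again, avoiding free biotin. Anchor with Acryloyl-X, gel, digest and wash. Label overnight with 6 µg/mL ATTO643 biotin, then wash and expand.

At matched settings, compare this with adjacent sections given either the direct stain or the streptavidin procedure without lectin. The latter exposes endogenous biotin and nonspecific binding that could pass for a stained layer.

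Where direct staining reveals the needed structures, continue with it. Where both stains are weak, examine staining and penetration before gelation. Where direct staining is weak and the streptavidin preparation clearly surpasses it and the control, map the retina with streptavidin anchoring.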